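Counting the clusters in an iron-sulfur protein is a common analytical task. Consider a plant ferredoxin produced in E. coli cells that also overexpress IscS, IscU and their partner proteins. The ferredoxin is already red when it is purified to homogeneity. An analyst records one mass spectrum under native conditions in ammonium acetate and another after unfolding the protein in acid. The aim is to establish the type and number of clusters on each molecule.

The choice of spray buffer depends on whether an enzyme must function in it. When IscS builds clusters on IscU during infusion, ammonium acetate slows the very process being measured. Such experiments use ammonium formate, whose lesser inhibition is assessed optically. This ferredoxin, however, received its cluster inside the cell, and purification removed the assembly machinery. The conventional acetate measurement is therefore appropriate.

Begin by converting each charge-state series to a neutral mass. The acid-treated sample gives the mass of the polypeptide, which should agree with the expected value after any terminal processing. Subtract this from the native mass. A difference of roughly 174–176 Da indicates one [2Fe-2S] cluster. A difference about twice as large would need further evidence, since two such clusters and one [4Fe-4S] cluster weigh nearly the same. Visible absorbance or circular dichroism provides an independent check.

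If the native spectrum also contains apoprotein, lower the activation voltages and measure again. An apoprotein signal that shrinks relative to the intact form points to cluster loss within the instrument.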